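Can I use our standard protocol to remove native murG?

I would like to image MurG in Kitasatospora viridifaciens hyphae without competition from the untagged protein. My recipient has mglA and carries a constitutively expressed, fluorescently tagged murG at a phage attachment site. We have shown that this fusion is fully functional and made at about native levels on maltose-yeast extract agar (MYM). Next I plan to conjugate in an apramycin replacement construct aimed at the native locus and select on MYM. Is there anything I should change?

Your plan is fine, so go ahead on MYM. Trouble arises when a deletion removes the cell's only MurG and leaves it dependent on MglA. Such mutants can be unrecoverable on MYM despite growing normally there once established, so they are selected on high-sucrose L-phase medium first. Your recipient already makes a functional MurG from another site. It will keep doing so when the native gene goes, and it never has to switch to the backup.

Here is how I would proceed.

1. Check that the homology arms match the native flanks and share as little sequence as possible with the tagged copy. Design the replacement to preserve expression of the neighbouring division and wall genes.
2. Conjugate on your standard mating agar at 30°C. After about 20 hours, overlay with apramycin at 50 µg/mL and nalidixic acid to remove the donor. Adjust the timing to whatever normally works in your lab.
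3. Allow about a week, then restreak several independent colonies on selective MYM.
4. Screen for apramycin-resistant, backbone-sensitive colonies. If all retain the backbone, let them sporulate without selection and screen the progeny.
5. Confirm both junctions by PCR, and test sensitively for the intact native locus, since hyphae contain multiple chromosomes. Anchor one primer in native flanking DNA outside the homology arm. A pair entirely within murG would amplify your fusion and make a correct mutant look mixed.
6. Verify that the tagged copy is still intact. Compare growth, sporulation and fluorescence of independent mutants with the recipient after about seven days on MYM.

If you get no colonies, check delivery with a construct that you know works. Adding sucrose has no expected benefit here, and it can induce wall-deficient cells that would complicate your imaging. Describe the finished strain as relying on tagged MurG, since it does not test whether MglA can substitute.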